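Evidence that something is present tends to exaggerate how often it works, because working makes additional demands.

Algae stored in darkness offer an example. A quick fluorescence ratio, which reflects the potential efficiency of their remaining photosynthetic machinery, can look healthy when sustained electron transport is undetectable. Only testing the cells under a series of light intensities shows whether they are active. The convenient measurement stops short of the demanding step.

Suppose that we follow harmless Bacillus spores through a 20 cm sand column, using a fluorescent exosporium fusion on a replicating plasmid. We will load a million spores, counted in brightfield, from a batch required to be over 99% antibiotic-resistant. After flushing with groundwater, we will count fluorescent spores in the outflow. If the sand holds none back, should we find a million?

Here too, possession is being taken for performance. Resistance resembles the reassuring ratio, while glowing requires a protein to be made, mature, assemble and stay attached. Any dark spores will be counted going in and missed coming out, so the sand will get credit for trapping them.

Expect fewer than a million. Plasmid-borne fusions can leave many spores dark despite nearly complete marker retention, and nobody has established why. Integrate one copy at a neutral chromosomal site, such as the amylase gene, which gives dimmer labeling in over 90% of spores. Before loading, select a few hundred in brightfield, score their fluorescence against untagged spores, and base recovery on the fluorescent number loaded.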